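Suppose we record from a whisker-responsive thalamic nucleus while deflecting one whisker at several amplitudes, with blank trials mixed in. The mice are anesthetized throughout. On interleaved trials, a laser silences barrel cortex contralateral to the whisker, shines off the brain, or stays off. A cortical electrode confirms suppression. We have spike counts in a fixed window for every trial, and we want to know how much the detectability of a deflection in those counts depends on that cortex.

Compare detectability on silenced and laser-off trials directly, using each condition's own blanks. The calculation follows from how the counts arise.

1. A blank trial yields a count drawn from spontaneous activity. A deflection yields a count drawn from a shifted distribution. Detectability is the separation between the two.

2. Choose a count criterion k. The hit rate H is the fraction of stimulus trials exceeding k, and the false-alarm rate F is the fraction of blanks exceeding it. Choose k so that the rates avoid zero and one.

3. If the distributions are roughly normal, with means m0 and m1 and a common standard deviation s, then z(H) = (m1 − k)/s and z(F) = (m0 − k)/s, where z is the inverse normal cumulative distribution.

4. Subtraction gives d′ = z(H) − z(F) = (m1 − m0)/s, so the criterion drops out. For sparse counts, use the area under the ROC curve instead.

5. At each amplitude, subtract silenced d′ from laser-off d′ within each mouse. Report the mean and its interval across mice, and confirm that light off the brain has no comparable effect.

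An extra term would be needed if the animal supplied the answers. Silencing one hemisphere can bias choices toward "no" when contralateral to the stimulus and toward "yes" when ipsilateral, probably by unbalancing downstream competition. Behavioral work therefore calls for contralateral, ipsilateral and bilateral conditions. Findings on that bias differ among laboratories, so check for it if you later move to a behavioral task.

These mice are anesthetized and make no choice. The analyst sets the criterion, and there is no report for silencing to bias. The usual comparison stands, and it measures how much this cortex affects the signal available in the recorded neurons.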